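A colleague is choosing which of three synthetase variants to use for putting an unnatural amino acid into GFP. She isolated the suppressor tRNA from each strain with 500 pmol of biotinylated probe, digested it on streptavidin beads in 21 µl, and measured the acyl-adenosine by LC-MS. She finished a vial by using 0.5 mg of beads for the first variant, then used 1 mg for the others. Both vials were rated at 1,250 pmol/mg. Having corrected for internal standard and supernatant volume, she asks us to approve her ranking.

Ranking by corrected peak area is customary, but it assumes equal recovery, which these samples probably lack. The smaller pellet could already bind all the probe. Doubling it adds little capture, and in such a small digest it can cut signal to somewhere between a half and a third. Neither correction accounts for product that never reached the liquid, so the first variant could win on bead mass alone.

She should repeat the measurement before choosing. The starting mass is 1.25 times the probe amount divided by rated capacity, or 0.5 mg. She should not rescale the old values, because the size of the loss is poorly established across beads and tRNAs. Instead, she can divide one RNA preparation among triplicate captures with 0.25, 0.5 and 1 mg, and select the smallest pellet that performs about as well as the best.

Every variant should then get that mass and the same RNA input, alongside controls lacking RNase or using an unrelated probe. If a variant is hard to detect, she should increase RNA for all three.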